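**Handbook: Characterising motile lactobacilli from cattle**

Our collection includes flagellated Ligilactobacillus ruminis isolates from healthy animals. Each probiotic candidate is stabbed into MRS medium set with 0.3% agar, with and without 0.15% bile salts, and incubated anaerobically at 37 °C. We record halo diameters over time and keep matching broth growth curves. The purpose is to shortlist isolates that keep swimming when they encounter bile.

The customary score divides the halo diameter with bile by the diameter without it, which assumes that equal agar gives equal gels. However, bile salts can soften 0.3% agar at concentrations down to 0.1%. An impaired isolate could therefore look unaffected or even stimulated. The evidence is qualitative and concerns one bile preparation in LB, so check our medium using these precautions, which are not a validated protocol.

1. **Test sterile gels.** Pour a bile-free control with 3.0 g agar per litre and bile plates with 3.0, 3.5, 4.0 and 4.5 g. At 37 °C, record how far identical small beads sink in a fixed time. If bile leaves firmness unchanged, no adjustment is needed.
2. **Pick the bile recipe nearest the control in firmness.** Never choose by halo size, because that would remove the effect you are seeking.
3. **Assay neighbouring agar concentrations too, in both media.** Equally firm gels can have different pores.
4. **Test pre-exposed cells separately.** Grow each isolate to mid-log phase with and without bile, wash gently, and inoculate identical bile-free plates at once. This removes the gel difference. Read early, and treat a negative result as inconclusive, since the response may wear off.
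5. **Film cells in broth.** Keep them anaerobic in their growth medium, with or without bile. Record the motile fraction and speed, calculated as path length divided by time. Give this the greatest weight in shortlisting, because it maintains exposure without agar.
6. **Plot halo expansion rate against firmness.** If both media follow one curve, softening may explain the difference. Separation at similar firmness supports a cellular response, especially when growth is similar and the films agree.

Label older scores obtained only at equal agar concentrations as differences in spreading whose cause is unknown.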